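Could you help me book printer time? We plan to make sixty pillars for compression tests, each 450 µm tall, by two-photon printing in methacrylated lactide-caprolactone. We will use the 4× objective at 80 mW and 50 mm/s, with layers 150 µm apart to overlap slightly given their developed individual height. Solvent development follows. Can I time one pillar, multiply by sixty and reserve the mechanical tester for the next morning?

Your timetable depends on a layer count, and that count assumes that pieces which touch will hold together. The outline of a cured region says little about the strength of its edges. Probably only the middle crosslinks well, so neighbours that meet edge to edge can shrink or separate in a solvent.

Your pillars would be joined in just that way. With this resin and objective, expect short, bent or missing pillars at 150 µm, because the usable spacing is about a fifth of what single layers imply. You would book far too little writing time and have little to test in the morning.

Book a calibration session first. Print blocks of your full height at spacings from 10 to 100 µm in 10 µm steps, at several powers and speeds, with your production line spacing and substrate treatment. Develop them, image them from the side, and take the widest spacing that reliably leaves them intact and near design height. More power does not rescue a spacing that is too wide, and the limit is the same from 50 to 200 mm/s, so recover the time by scanning faster. A likely outcome is 30 µm at 80 mW and 150 mm/s, with lines 2 µm apart. Time a pillar at your final settings, and multiply that by sixty.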